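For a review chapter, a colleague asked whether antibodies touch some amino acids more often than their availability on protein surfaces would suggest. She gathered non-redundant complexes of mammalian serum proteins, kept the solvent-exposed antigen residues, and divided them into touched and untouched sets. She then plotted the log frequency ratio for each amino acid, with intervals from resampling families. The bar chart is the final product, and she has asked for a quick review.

Her question concerns availability on the surface, and the work ends with a descriptive chart. That makes exposed residues the right comparison. Buried residues belong in the background when the ratios feed a predictor judged over every residue, where surface-versus-core composition supplies power that an exposure term cannot wholly replace. She is making no such ranking, and including the core would mix burial into the preference she wants to describe.

She should keep log(touched frequency/untouched exposed frequency), state the accessibility cutoff in the caption, and submit the figure with its intervals.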